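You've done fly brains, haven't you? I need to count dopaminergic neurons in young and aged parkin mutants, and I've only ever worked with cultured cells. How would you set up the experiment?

I haven't dissected any myself, but I'd count anti-tyrosine hydroxylase (TH) stained neurons in whole mounts, focusing on PPL1, which normally has about 12 per hemisphere.

Compare mutants with background-matched controls of one sex at about 3 and 25 days, aiming for 15 brains each. Age extra mutants, since they die early, and practice dissecting on spare flies for a week.

Fix in 4% PFA for 20 minutes, wash in PBS with 0.3% Triton, and block in 5% goat serum. Incubate in anti-TH (start at 1:200) for two nights at 4°C, then secondary overnight. Mount posterior side up with spacers and take 1 µm confocal steps.

Count blind through the stacks, averaging hemispheres. Expect only a few neurons lost, and cross-check with TH-GAL4 driving nuclear GFP if staining is faint.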